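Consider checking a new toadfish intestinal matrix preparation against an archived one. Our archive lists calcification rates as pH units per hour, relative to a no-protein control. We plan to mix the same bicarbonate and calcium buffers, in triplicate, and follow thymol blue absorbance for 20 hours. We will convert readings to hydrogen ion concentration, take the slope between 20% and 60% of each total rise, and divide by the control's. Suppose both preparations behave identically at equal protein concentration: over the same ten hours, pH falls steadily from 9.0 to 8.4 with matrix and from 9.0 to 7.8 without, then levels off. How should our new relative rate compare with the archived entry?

The materials deserve checking first. Bicarbonate supplies carbonate but also buffers the released protons, as does any buffer carried in with the protein. Calcium forms a solid that scatters light, thymol blue can bind protein, and well surfaces and shaking can promote nucleation, while a loose seal lets CO2 escape. These could distort a measured trace, but with the same reagents and handling they should be shared with the archive, and the pH courses here are stipulated. They give no reason for the two entries to differ.

The remaining step, conversion to hydrogen ion concentration, looks harmless but is exponential. A given pH decline corresponds to a larger concentration change at lower pH. Dividing by the control would cancel this only if both slopes were taken at the same pH, whereas each window here is set by its own total rise.

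On the archived scale, the matrix gives 0.06 pH units per hour and the control gives 0.12, so the relative rate is 0.50. On the new scale, the matrix reaction rises from 1.0 to 3.98 nM. Its 20% and 60% points are 1.60 and 2.79 nM, about 4.0 hours apart, giving 0.30 nM per hour. The control rises from 1.0 to 15.8 nM. Its corresponding points are 3.97 and 9.91 nM, about 3.3 hours apart, giving 1.8 nM per hour.

The new relative rate will therefore be about 0.16, against an archived 0.50, making an identical preparation appear to slow the reaction three times as much. The comparison should use slopes in pH units per hour with the archive's fitting rule, or both sets of raw traces should be reprocessed identically. Free hydrogen ion concentration is not a direct measure of mineral formed in a buffered solution, so the conversion offers no automatic gain in accuracy.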